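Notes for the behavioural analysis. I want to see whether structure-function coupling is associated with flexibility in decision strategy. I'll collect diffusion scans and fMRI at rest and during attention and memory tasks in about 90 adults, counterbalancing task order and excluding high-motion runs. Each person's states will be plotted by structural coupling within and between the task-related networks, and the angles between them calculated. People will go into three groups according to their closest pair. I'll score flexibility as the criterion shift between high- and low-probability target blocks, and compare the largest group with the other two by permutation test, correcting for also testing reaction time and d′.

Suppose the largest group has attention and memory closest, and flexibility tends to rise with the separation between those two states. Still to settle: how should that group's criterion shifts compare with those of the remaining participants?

The grouping depends on which pair is closest within each person, whereas flexibility tracks the actual size of the attention-memory angle. These are not quite the same. Someone could enter the largest group with a separation of 100°, while someone at 80° falls outside it because another pair is closer still.

For that to reverse the prediction, the other groups would need to have systematically tighter arrangements, so that their attention-memory angles were smaller on average despite never being their smallest. Nothing here suggests that. The three gaps around the circle share a fixed 360°, so having attention and memory closest caps their separation at 120° and selects for low values, while everyone with a wider separation lands in the other groups. The occasional mismatch will blur the contrast without being likely to change its direction.

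The largest group should therefore show smaller criterion shifts on average than the remaining participants, meaning that they adjust their willingness to report a target less between high- and low-probability blocks. I'll score the shift as the criterion in low-probability blocks minus that in high-probability blocks, so the expected difference, largest group minus the rest, is negative.

Individual scores will overlap, and whether the difference survives correction for the three behavioural measures will depend on the strength of the association. I'll keep the planned permutation test and report the mean difference with its confidence interval.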